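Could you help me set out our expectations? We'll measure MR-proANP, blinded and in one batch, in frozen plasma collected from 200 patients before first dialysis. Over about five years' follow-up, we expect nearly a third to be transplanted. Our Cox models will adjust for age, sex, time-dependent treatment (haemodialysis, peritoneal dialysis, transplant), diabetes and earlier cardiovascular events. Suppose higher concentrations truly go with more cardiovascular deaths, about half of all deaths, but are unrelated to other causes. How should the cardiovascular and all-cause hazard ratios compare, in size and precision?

Your all-cause hazard is the sum of a cardiovascular hazard that rises with MR-proANP and a non-cardiovascular hazard that does not. With deaths split about evenly, the all-cause log hazard ratio should be roughly half the cardiovascular one. Precision, however, depends mainly on the number of events, and the cardiovascular model has only half as many.

Retaining transplanted patients deserves a thought, since they tend to be healthier and transplantation changes both risk and peptide concentrations. Your time-dependent term allows for their lower mortality without crediting them with survival before the operation. The baseline measurement may predict less well afterwards, but to upset the comparison, that change would have to be large and involve many of the deaths. Recipients will be under a third of the cohort and should contribute a much smaller share of deaths, so I would expect only slight attenuation of both estimates. Censoring at transplantation would bring its own selection concerns.

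Expect the cardiovascular hazard ratio to be larger but less precise, and the all-cause ratio to lie between it and one, with a narrower interval on the log scale. As a rough illustration, a cardiovascular ratio of 1.8 per standard deviation would give about 1.35 for all causes. If you had 80 deaths, 40 of them cardiovascular, the 95% intervals would be roughly 1.3 to 2.5 and 1.1 to 1.7. The cardiovascular standard error is about 1.4 times larger, but its log effect is about double, so it will probably still give the stronger statistical evidence.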